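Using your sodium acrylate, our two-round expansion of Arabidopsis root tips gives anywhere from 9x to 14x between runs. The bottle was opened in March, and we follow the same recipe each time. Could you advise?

The opened sodium acrylate is the first thing to check, particularly if your lower values are the recent ones. It absorbs moisture and can deteriorate, so the same weight supplies less usable monomer. Two rounds compound the difference: 3x versus 3.75x per round covers your whole range.

Make a 38% (w/v) solution, which should be clear and nearly colorless. Replace the powder if it is clumped or the solution is cloudy or distinctly yellow. Since appearance can miss a problem, also cast blank gels from this bottle and an unopened one, keeping everything else identical. If the old bottle's gels swell consistently less, replace it and send us the lot number and results. Store new powder desiccated at −20 °C, and let it reach room temperature before opening.

If the blanks match, or your results jump up and down, look at the water and casting. Traces of salt limit swelling, so use a large excess of fresh ultrapure water, changed every 20 to 30 minutes until the size is stable twice running. Make APS fresh, keep gel thickness, soak times and temperature constant, and exclude air during polymerization. If your protocol cleaves the first gel, use fresh cleavage solution for a fixed time, as incomplete cleavage restrains the second expansion.

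If the gels expand consistently but the roots do not, the cell walls are probably resisting. Use seedlings of one age and single-use enzyme aliquots, and compare your usual wall digestion with 1.5 and 2 times as long.

On the next run, include a blank and photograph the gels against a ruler after casting, first expansion, re-embedding and final expansion. The stage where they depart from a good run tells you where to look, and shrinkage during re-embedding is easily missed. Measure root width before and after as well. Your existing images remain usable if they are undistorted and you can calibrate each sample individually.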